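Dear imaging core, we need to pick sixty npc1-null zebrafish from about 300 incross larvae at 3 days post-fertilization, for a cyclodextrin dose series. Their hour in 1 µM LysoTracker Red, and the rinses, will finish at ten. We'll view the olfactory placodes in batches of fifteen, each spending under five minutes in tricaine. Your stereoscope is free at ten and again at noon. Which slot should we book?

People often worry about anesthesia during a large sort, but five minutes per batch is a mild exposure.

The real difference between your slots is how long the label has to leave. A strong signal is of little use if everything carries it, and when specimens differ in retention, some fading is what makes them distinguishable.

At ten, your mutants will be only slightly brighter than their siblings, which are three times as numerous. You would risk plating normal fish that later pass for cyclodextrin rescues. By noon, sibling placodes should have dimmed, whereas mutant placodes stay bright for several hours, presumably because their lysosomal compartment is larger.

Please book noon, and keep the rinsed larvae in dye-free egg water for those two hours, in the dark at 28.5°C. Extra rinses won't substitute for the wait. Bring known wild types stained alongside, and look at them first. If they still glow, change the water and wait longer. Once they have faded, keep the larvae whose placodes remain strongly fluorescent, which should be roughly 75 of your 300.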